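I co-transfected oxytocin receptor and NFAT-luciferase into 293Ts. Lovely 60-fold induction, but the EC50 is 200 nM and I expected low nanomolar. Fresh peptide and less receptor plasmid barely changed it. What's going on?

My best bet is transient co-transfection. It can inflate EC50 despite strong induction, probably through uneven plasmid copy numbers, which less DNA won't fix. To check, integrate the receptor, select for about ten days, transfect the reporter into that pool and compare EC50s.

Meanwhile, run the same dilutions in a calcium or IP1 assay, since NFAT needs sustained calcium and can miss brief spikes. If only NFAT stays insensitive, try SRE-luciferase after overnight serum starvation, or keep the direct assay.

Next is peptide loss during incubation, which fresh stock wouldn't cure. Dose for 5 to 6 hours in serum-free medium with 0.1% BSA, using low-binding tubes.

If the direct assay is also shifted, sequence the receptor, check surface expression and try an untagged construct. Keep about 1 mM magnesium in your assay buffer, since high-affinity oxytocin binding depends on it.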